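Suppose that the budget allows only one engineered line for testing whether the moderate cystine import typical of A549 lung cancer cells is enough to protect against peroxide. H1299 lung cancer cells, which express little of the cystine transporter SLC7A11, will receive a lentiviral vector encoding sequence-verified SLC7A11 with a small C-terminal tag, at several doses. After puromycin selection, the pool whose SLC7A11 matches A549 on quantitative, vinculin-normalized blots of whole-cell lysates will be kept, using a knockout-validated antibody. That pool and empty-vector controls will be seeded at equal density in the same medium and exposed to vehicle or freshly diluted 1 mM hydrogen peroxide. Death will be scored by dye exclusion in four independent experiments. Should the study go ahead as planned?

Your question concerns a rate of cystine import, while the pool will be chosen by the amount of SLC7A11 in a lysate. The two match only if each molecule is about equally productive in both lines. SLC7A11 must pair with SLC3A2 to work at the surface, and it imports cystine by exporting glutamate. A549 cells have constitutively active NRF2 and a metabolism adapted to that exchange, whereas H1299 cells will receive just one tagged subunit. A whole-cell blot also counts protein stranded inside the cell, so equal bands could conceal quite different uptake, however specific the antibody.

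A mismatch could change your answer in either direction. Too little import would supply little extra glutathione and suggest that moderate uptake cannot protect. Too much can be harmful, because reducing cystine to cysteine consumes NADPH, which is also needed to clear peroxide. At 1 mM peroxide, those combined demands could cause disulfide accumulation and increase death. With only one pool, you could not tell whether a failure to protect meant too little import, too much, or a wrong hypothesis. Even clear protection could not be assigned to an A549-like rate.

The other concerns are smaller. Peroxide exposure depends strongly on cell number and on scavengers such as pyruvate, but equal seeding, shared medium and fresh dilution cover that. Transduction and puromycin selection can alter stress tolerance, but your empty-vector cells undergo both, and using a pool averages out integration effects. Dye exclusion also avoids the redox interference that affects metabolic viability assays.

Change the selection step before proceeding. While you still have the pools from the different viral doses, measure their initial cystine uptake beside A549 in your assay medium, using an inhibitor such as erastin to define the transporter's share, and keep the pool whose uptake matches. I cannot predict how far the blot would be off, but I am confident that it cannot establish the match you need, and this still leaves you with only one line.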